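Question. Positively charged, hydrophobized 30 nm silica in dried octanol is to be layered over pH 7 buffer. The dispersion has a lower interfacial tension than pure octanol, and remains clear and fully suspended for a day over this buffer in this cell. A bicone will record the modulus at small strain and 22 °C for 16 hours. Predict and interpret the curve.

Model answer. Dense particles sit above a probe that responds both to an interface and to anything lying on it, so a deposit could be mistaken for a film. That requires particles to settle during the measurement. In longer runs with negative silica they do, probably because absorbed water aggregates them, and the modulus climbs without evidence of adsorption.

Here, however, the run ends well within the period for which the dispersion stays suspended under identical conditions. There is no appreciable sediment to sense. Positive particles are also attracted to the usually negative interface, consistent with the lowered tension.

The modulus should rise and level off, probably in about half a day. Run the time sweep as planned and report the plateau as the modulus of the adsorbed layer.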